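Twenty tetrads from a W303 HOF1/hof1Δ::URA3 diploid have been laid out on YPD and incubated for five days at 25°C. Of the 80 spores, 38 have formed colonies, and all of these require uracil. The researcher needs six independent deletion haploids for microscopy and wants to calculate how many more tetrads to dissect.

Each meiosis produces two mutant and two wild-type spores. Let w be the probability that a wild-type spore forms a colony, and m the corresponding probability for a mutant. Then N tetrads yield, on average,

M = 2Nm mutant colonies and W = 2Nw wild-type colonies.

Dividing gives M/W = m/w, which measures relative mutant survival. Here w is 38/40, so the handling was sound, but m is apparently zero. The number of tetrads needed for six mutants, N = 6/(2m), grows without limit as m approaches zero. More dissection cannot help until m changes.

Crucially, m depends on medium and temperature together. For W303 hof1Δ at 25°C, it is essentially zero on YPD but above one half on synthetic glucose. With the latter, six tetrads should average at least six mutants, and twelve provide a margin.

The researcher should therefore dissect directly onto nonselective, fully supplemented synthetic glucose plates, allow about four to seven days at 25°C and check that M/W approaches one. Rich medium also damages growing mutants, so subsequent patches and cultures must stay on synthetic medium. For another gene or background, measure M/W on both media before assuming the same benefit.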